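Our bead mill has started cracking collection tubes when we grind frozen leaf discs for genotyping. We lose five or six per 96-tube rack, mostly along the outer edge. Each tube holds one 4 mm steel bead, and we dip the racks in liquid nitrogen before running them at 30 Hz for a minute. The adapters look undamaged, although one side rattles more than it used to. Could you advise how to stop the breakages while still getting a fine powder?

Most likely, liquid nitrogen is making the tubes brittle, and a newly loose rack is adding enough impact to crack them. The outer tubes chill fastest and tend to be least supported.

- Fix the rattle first. Check the clamp, locking pin, adapter seating and any pads for wear, and balance the two sides. Run spare racks and swap the adapters between arms. If the rattle follows the adapter, replace it. If it stays with the arm, have the mill serviced before further use.
- Chill less severely. Put racks at minus 80 °C or on dry ice for at least 30 minutes, precool the adapters in the freezer, and grind immediately.
- Soften the impact. Use a 3 mm bead, which has less than half the mass, for two 30 second runs at 20 to 25 Hz. Turn the racks between runs for even grinding. If the powder is coarse, rechill and add a third run.
- Check whether the tubes have changed. If cracking began with a new lot or supplier, compare old and new in the same rack, and don't reuse tubes.

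If they still crack, skip freezing. For PCR genotyping, fresh discs grind well in 300 to 400 µl of extraction buffer at room temperature. If you need powder, freeze-dry them overnight and mill them dry. Either way, spin the racks before uncapping to limit cross-contamination.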